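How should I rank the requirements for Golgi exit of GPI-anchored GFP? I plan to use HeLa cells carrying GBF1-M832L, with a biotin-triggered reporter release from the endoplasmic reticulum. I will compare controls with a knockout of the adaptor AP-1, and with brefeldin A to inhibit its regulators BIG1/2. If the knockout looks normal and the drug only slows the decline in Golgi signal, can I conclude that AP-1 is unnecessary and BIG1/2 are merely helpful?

That conclusion would miss one dependence and understate the other. In these HeLa cells, AP-1 knockout barely changes GPI-anchored cargo exit with microtubules intact, but makes it take 1.5 to 2 times as long as in controls without them. Brefeldin A roughly doubles exit time with microtubules and blocks exit for at least two hours without them. You need both conditions.

1. Prepare control, knockout and brefeldin A samples with and without 10 µM nocodazole to remove microtubules. Add it four hours before release and maintain it throughout.
2. Keep the GBF1-M832L background, since brefeldin A otherwise collapses the Golgi. Add 10 µM brefeldin A at release or five minutes later. Wash it out of a parallel sample at 60 minutes, which restores export in nocodazole to nearly control speed.
3. Release the reporter with biotin, including 100 µg/mL cycloheximide in every sample to stop new synthesis.
4. Image for two hours. Use a marker such as GalT to outline every Golgi stack, including those scattered by nocodazole.
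5. Compare half-times of decline from peak fluorescence against controls in the same condition. Where nothing leaves, report the fraction retained. Measure arrival separately, because slow delivery can imitate slow exit.
6. Check that nocodazole slows controls only modestly. If they stop exporting, you cannot interpret that arm.
7. Look for excess tubules in intact cells. Both perturbations produce many that carry different cargoes together. These likely empty the Golgi without proper sorting, though nocodazole might also create an extra need for the factors.

A larger defect in nocodazole demonstrates a role in microtubule-independent export. It does not tell you what fraction of normal traffic uses the factor.

Where the defect does not grow and carriers look normal, use the intact-cell result. Otherwise, report both conditions and examine sorting qualitatively by co-releasing your reporter with the cation-dependent mannose 6-phosphate receptor and comparing shared tubules in intact control and perturbed cells.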